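A treatment aimed at a whole population often misses some members. They go on functioning, and conclusions that assume complete coverage go wrong.

Transfection offers an example. When cultured cells receive three premixed plasmids, many express one without detectably expressing all. The reason is unknown, and extra DNA doesn't fix lipid delivery. Counting by one marker therefore understates output per fully expressing cell. What generalises is that coverage must be measured in individual cells.

**Practice problem**

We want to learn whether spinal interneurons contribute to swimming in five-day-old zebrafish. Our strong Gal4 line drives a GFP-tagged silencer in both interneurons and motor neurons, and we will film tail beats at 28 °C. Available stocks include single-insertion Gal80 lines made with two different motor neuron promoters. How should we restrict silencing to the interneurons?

Any subtraction would have to succeed throughout a cell class, and cells that it missed would keep the effect alive.

| Transfection | Zebrafish |
|---|---|
| Plasmids supplied together | Gal4 and Gal80 inherited together |
| Partly expressing cells | Motor neurons still silenced |
| Their low output blamed on complete cells | Their swimming defect blamed on interneurons |

The match is in logic only. Gal80 works by binding Gal4's own activation domain, so a larger dose might help here, but first confirm that the driver retains that domain, since Gal4-VP16 and Gal4FF lines do not respond to Gal80.

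Escape in these fish is only a suspicion, but flies give grounds for it. There, one Cry-GAL80 copy fails to block DvPdf-GAL4 in PDF-positive small ventrolateral neurons, although they contain CRY, whereas Pdf-GAL80 succeeds. Repression depends on the pairing and cell type. So cross in each Gal80 line and image beside siblings lacking it. Identify motor neurons with an independent marker, and score GFP in cell bodies and axons. If any persists, try two copies or both lines together, and image again before filming.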